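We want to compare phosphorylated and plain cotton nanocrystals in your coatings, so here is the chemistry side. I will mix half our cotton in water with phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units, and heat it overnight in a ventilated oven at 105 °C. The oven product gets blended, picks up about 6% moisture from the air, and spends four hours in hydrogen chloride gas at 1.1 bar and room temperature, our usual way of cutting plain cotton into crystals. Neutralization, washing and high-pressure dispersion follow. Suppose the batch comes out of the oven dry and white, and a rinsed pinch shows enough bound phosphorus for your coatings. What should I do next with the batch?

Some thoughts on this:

A dry, white batch suggests that the cotton has not charred, and phosphorus in a rinsed pinch shows that phosphate has attached. But does that pinch represent what enters the gas? It has been washed, whereas the bulk is only blended and still carries its leftover reagents.

How much could be left? For every 162 g of glucose units, the recipe adds about 49 g of phosphoric acid, 60 g of monosodium phosphate and 282 g of urea. Cotton is therefore under a third of the starting solids. Some urea decomposes overnight, but at 105 °C I expect much of it to remain, along with ammonium and sodium phosphates.

Would that interfere with cutting? Hydrogen chloride works on plain cotton by dissolving in its thin layer of moisture and making very concentrated acid. Urea and phosphate salts both take up protons. Even if only half the urea survives, that leaves over two moles of weak base per glucose unit. A continuous gas supply might eventually saturate it, but doing so releases heat and coats the fibers in hygroscopic urea hydrochloride. The usual four hours could then give a sticky, unevenly hydrolyzed mass, and washing afterward would come too late.

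Could the acid strip off the bound phosphate instead? Phosphate monoesters hydrolyze slowly at room temperature, so that worries me little. Is 6% moisture enough? It is normal for air-dry cotton and should serve, provided the water sits on the fibers rather than in leftover salts.

I would wash the whole batch before it sees hydrogen chloride, rinsing with deionized water until the conductivity is low and steady, by which point the very soluble urea should also be gone. Then I would dry it back to about 6% moisture, loosen it and continue with the gas treatment and workup. I am fairly confident that skipping this wash risks poor conversion to nanocrystals, however good the phosphorus result looks.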